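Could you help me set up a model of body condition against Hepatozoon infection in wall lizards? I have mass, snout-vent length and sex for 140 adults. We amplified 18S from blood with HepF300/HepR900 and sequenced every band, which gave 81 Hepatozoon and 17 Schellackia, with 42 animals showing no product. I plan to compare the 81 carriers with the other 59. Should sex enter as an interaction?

Fix the groups before choosing interactions, because your 17 Schellackia lizards may also carry Hepatozoon. These primers favor Schellackia when both parasites are present, so even a clean trace can put a carrier in your comparison group.

Recode those 17 as Hepatozoon undetermined and retest them with hemogregarine-specific primers, such as the HEMO pair, or melt-curve qPCR. Gamonts on a smear also count as positive, but only a negative molecular retest justifies "not detected". Then fit your model, running it with any unresolved animals in each group in turn.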